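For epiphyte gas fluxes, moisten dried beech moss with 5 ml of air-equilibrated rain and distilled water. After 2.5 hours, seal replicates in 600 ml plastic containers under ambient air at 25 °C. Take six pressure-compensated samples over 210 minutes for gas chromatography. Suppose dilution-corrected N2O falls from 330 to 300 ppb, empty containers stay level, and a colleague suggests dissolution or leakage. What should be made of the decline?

Your colleague's two suggestions can both be checked against the size of the change, which is 30 ppb, or about 9% of the N2O in the container.

At 25 °C, a millilitre of water holds about as much N2O as 0.6 ml of the air above it. Your 5 ml therefore equals about 3 ml of headspace, so even completely degassed water could remove only 0.5%, or under 2 ppb. Explaining the decline would take roughly 100 ml of gas-free water. Yours was already air-equilibrated and had another 2.5 hours on the moss, so it should absorb almost nothing.

Leakage has the wrong direction. The containers start at ambient concentration, so exchange with the room would pull them back towards 330 ppb and hide some uptake. The level empty containers also argue against loss to the plastic, instrument drift or a faulty dilution correction.

Those empties do lack the water vapour from wet moss. However, going from ordinary room humidity to saturation would dilute N2O by only about 1–2%, or roughly 5 ppb, mostly soon after sealing. That could trim the estimate but cannot account for it.

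I would read the decline as net N2O uptake by the moist moss and its associated microbes. It amounts to about 0.7 nmol per container, or 0.2 nmol per hour, which you can divide by dry mass. Microbial N2O reduction is a plausible cause, although these measurements do not identify the organism or pathway.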